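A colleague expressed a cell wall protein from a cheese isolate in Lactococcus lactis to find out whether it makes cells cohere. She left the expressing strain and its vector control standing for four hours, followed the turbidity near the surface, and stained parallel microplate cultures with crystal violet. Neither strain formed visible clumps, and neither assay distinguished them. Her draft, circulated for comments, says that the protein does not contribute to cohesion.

The draft claims more than these assays can show. Settling depends on free cells colliding and building clumps, while staining depends on cells attaching to plastic. A protein can change neither and still hold cells together once they are pressed into contact. For now, she should write that it did not promote aggregation in suspension under these conditions, and that cohesion in packed cells remains untested.

The missing experiment measures release from an undisturbed pellet.

1. Dilute late exponential cultures to OD600 0.5 in growth medium.
2. Centrifuge 5 mL portions in matching 15 mL tubes for 5 minutes at about 3,200 × g and 4 °C.
3. Keep both pellet and liquid as they are. This matters most, because resuspension erases the signal.
4. Roll at room temperature at 33 rpm, measuring OD600 in three 100 µL samples from the top at 0, 30, 45, 60, 90 and 120 minutes.
5. Only then resuspend completely and compare total OD, to check for unequal growth or lysis.
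6. Perform at least three independent experiments, keeping her four-hour settling test for comparison.
7. Calculate the area under each curve as Σ (tᵢ₊₁ − tᵢ) × (ODᵢ + ODᵢ₊₁)/2. Apply one-way ANOVA and Tukey's test, treating experiments as the replicates.

The evidence behind this protocol is narrow, so she should pilot it, tuning the spin and schedule until the control clouds the liquid gradually.

A lower area means the pellet resists dispersal. That points toward stronger associations, although altered packing or adhesion to the tube might play a part. It gives no bond strength and proves neither direct binding nor a function in cheese. A negative verdict requires confirmation that the protein reaches the surface, plus a confidence interval for the area difference within a preselected margin. The revision should give settling, biofilm and dispersal their own statements.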